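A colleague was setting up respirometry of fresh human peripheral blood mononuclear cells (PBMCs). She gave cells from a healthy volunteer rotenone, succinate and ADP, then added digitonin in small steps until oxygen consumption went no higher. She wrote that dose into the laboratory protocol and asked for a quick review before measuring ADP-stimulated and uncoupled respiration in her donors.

Choose the dose from complete runs, taking the one where ADP-stimulated capacity (P) and uncoupled capacity (E) are nearly equal and both high. In PBMCs her titration has two phases, and its peak marks enough digitonin to push E below P later. She should give separate chambers of healthy cells single doses below that peak. In each, she should measure P with pyruvate, malate, glutamate, succinate and ADP, titrate FCCP for E, and subtract the rate left after rotenone and antimycin A. Too little digitonin underestimates P, while too much lowers E first and then both.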